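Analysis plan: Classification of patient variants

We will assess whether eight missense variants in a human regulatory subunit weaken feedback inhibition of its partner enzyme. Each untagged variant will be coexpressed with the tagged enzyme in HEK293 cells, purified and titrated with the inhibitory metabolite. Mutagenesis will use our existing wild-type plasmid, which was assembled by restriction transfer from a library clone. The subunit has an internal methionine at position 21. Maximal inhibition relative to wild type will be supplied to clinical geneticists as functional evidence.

Classification will begin only after the wild-type reference is shown to be intact. Library bases upstream of the start codon may favor a shortened subunit that copurifies normally but lacks regulation. Every variant would inherit that defect, so damaging ones could appear equivalent to wild type.

Before mutagenesis, we will remove those bases using a primer limited to a clamp, cloning site, Kozak element and coding start, preserving residue two and the untagged terminus. A control will start at methionine 21, losing about 2.2 kDa (20 × 0.11). All plasmids will be sequenced from promoter through downstream junction.

Each purified subunit must give one band above this control on a gel resolving 1–2 kDa. Doublets or matching bands will go to mass spectrometry. The mechanism is not firmly established, so these checks apply even after recloning.

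We will then compare specific activity and dose response for wild type, the truncation and enzyme alone. If wild type resembles both controls, scoring will pause while we investigate the construct. Otherwise, we will report each verified variant's maximal inhibition as a fraction of the wild-type value, with confidence intervals.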